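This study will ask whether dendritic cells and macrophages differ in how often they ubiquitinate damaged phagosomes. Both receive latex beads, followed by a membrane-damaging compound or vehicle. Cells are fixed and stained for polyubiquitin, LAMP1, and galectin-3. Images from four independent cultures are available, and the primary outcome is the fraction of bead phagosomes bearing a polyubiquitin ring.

A ring is detectable only against its surroundings, and polyubiquitin antibodies stain the surrounding cytosol as well. Raw counts could therefore understate recruitment in the brighter cell type, even with matching galectin-3 scores.

We will first assess intact cells at identical, unsaturated settings, calculating contrast as (rim mean − adjacent cytosol mean) / cytosol standard deviation. Fixed wild-type and dotA Legionella samples of each cell type will serve as detection controls. Wild-type vacuoles are ordinarily about 55–80% positive in intact mouse marrow-derived macrophages and U937 cells.

If controls are distinct, intact scoring will be final. We will count at least 100 LAMP1-outlined beads per replicate, with undamaged phagosomes setting the threshold.

Only if cytosol obscures the positive control will we stain phagosomes from postnuclear supernatants, preparing both cell types identically. Low-background cells must retain their score, and negatives must stay negative. Obscured intact samples will be reported as not reliably assessable.

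We will verify masking before invoking it, since it is untested for beads, inconsistent across labs for U937, and unconfirmed for Drosophila Kc167.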